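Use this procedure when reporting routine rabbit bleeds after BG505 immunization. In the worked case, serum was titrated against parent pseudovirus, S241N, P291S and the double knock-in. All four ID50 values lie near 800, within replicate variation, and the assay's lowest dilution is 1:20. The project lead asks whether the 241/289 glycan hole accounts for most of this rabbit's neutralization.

1. Look for a drop first. When P291S lowers a titer, either hole or C3/V4 antibodies could be responsible, and more mutants are needed. Here nothing dropped, so there is no loss to misattribute.
2. Verify that the reference hole antibody lost activity on the knock-ins, because this confirms that the stocks behave correctly.
3. Divide each mutant ID50 by the parent ID50 and multiply by 100. Values near 100% show retained activity.
4. Report that the hole is not the dominant neutralizing target. The existing measurements answer the question, so no extra panel is required.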